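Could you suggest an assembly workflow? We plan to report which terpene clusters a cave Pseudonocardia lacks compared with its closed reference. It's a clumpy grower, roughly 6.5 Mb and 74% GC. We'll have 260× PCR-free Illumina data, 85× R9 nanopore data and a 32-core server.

You'll be treating unrecovered sequence as nonexistent, but some sequences consistently fare badly in processing. Cloning a balanced DNA pool can lose many members, for reasons still unknown, and screening extra colonies hardly helps.

Your short reads probably have similar holes despite their depth, which could make the cave strain seem to have shed clusters that it still owns.

Hybrid assemblers that begin with an Illumina graph can inherit those holes and miss whole clusters at extreme GC. Published experience is mixed, so check yours. Run Canu on all the long reads, since high-GC assemblies can keep improving to about 70×, and polish with Pilon. Compare this with a Unicycler hybrid by nucleotide alignment. Then map raw long reads to your reference, and report a cluster absent only when they and the Canu assembly both lack it.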